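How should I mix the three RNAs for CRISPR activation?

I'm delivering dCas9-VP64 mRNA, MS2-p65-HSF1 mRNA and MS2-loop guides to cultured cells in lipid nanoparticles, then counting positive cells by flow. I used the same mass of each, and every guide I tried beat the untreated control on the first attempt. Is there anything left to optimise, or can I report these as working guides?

Don't report them yet. Excess MS2-p65-HSF1 (MPH) can drive a promoter regardless of targeting, making even inactive guides look effective. Try dCas9-VP64 : MPH : guide at 0.8 : 0.00625 : 1 by mass, which cuts MPH over a hundredfold relative to guide. Evidence for that exact ratio is thin, so titrate MPH in separate particles, covering zero and 0.1–100 ng per 100,000 cells with the other RNAs constant. Test a scrambled MS2-loop guide at every point. Use the least MPH that nearly maximises targeting minus scrambled while scrambled stays around baseline, then judge your guides.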